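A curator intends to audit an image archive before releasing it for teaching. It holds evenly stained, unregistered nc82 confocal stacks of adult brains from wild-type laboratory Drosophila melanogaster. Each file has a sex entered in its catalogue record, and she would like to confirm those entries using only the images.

Each stack maps neuropil, and male differentiation enlarges particular parts of it. An audit should therefore begin where that signal is statistically strongest: the ring around the mushroom body peduncle, the arch above the central complex, and their lateral junction. The familiar DA1 glomerulus carries a weaker signal. Adding the pars intercerebralis at the dorsal midline gives four visibly enlarged regions, from which informed observers identify sex with essentially 100% accuracy. Learn them from known-sex brains at matching depths, score the archive with its entries hidden, and flag any disagreements.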